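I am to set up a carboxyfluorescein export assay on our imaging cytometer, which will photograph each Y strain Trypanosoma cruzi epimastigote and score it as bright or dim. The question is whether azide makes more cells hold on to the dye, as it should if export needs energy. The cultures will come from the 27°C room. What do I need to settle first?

Temperature matters most. In conventional flow cytometry, azide turns few of these cells bright at 27°C, and several times more at 37°C. I will also be counting bright cells, so staying cool risks hiding the energy dependence. I need an hour's pretreatment with 40 mM azide, 30 minutes with 5 µM carboxyfluorescein diacetate, and 30 minutes without dye, all in glucose-free PBS. Controls get the same buffer without azide. I will start with the whole sequence at 37°C and duplicate it at 27°C to check the gain on our imager, scoring each set against its own control.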